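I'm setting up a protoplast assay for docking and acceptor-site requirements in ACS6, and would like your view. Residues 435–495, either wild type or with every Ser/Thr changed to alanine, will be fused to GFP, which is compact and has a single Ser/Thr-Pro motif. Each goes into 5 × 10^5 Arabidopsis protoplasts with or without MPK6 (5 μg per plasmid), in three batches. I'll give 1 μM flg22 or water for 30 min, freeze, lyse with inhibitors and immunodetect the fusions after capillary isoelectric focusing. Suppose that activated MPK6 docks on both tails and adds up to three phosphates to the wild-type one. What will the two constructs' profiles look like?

With MPK6 and flg22, the wild-type fusion should gain up to three more acidic peaks at the expense of the unmodified one, while the alanine fusion should keep its baseline profile. Expect little shift with water, and some wild-type shift from endogenous kinases with flg22 alone.

Each phosphate lowers the isoelectric point, whereas docking alone leaves no mark once the complex dissociates. Could the docked kinase phosphorylate GFP instead? It would need that lone motif to be exposed and flexible enough to enter its active site, which is unlikely in such a tightly folded protein. The mutant therefore has no usable acceptor, and you can assign the wild-type shifts to the ACS6 tail.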